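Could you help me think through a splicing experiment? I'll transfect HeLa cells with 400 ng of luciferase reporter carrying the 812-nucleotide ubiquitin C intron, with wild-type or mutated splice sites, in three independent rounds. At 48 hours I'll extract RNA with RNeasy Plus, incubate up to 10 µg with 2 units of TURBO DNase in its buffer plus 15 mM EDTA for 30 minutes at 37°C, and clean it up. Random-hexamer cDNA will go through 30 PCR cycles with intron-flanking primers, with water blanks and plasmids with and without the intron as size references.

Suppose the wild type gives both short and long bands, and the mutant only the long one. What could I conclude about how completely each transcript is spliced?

Let's follow a reporter plasmid through the preparation. At 48 hours it is still abundant, and although the RNeasy Plus column removes much DNA, we can expect some plasmid to slip through. It then meets DNase, which needs magnesium and calcium. But 15 mM EDTA is enough to chelate those ions, and is the concentration normally added to stop this enzyme. Our plasmid therefore sits largely unharmed for 30 minutes, and cleanup will not reliably remove it.

In the PCR, it gives exactly the same long band as unspliced RNA. Over 30 cycles, roughly thousands of copies could suffice, a tiny fraction of what we transfected. Water blanks and size references cannot reveal this. The short product also amplifies more efficiently, so we cannot read band intensities as proportions.

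We can conclude that some wild-type RNA is spliced, but not that its splicing is incomplete. The mutant shows no detectable spliced product, yet its long band does not even prove it was transcribed. We should digest without EDTA, add it only afterwards, and run no-RT controls for every sample. Once those are clean, calibrated junction-specific RT-qPCR can measure the spliced fraction.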